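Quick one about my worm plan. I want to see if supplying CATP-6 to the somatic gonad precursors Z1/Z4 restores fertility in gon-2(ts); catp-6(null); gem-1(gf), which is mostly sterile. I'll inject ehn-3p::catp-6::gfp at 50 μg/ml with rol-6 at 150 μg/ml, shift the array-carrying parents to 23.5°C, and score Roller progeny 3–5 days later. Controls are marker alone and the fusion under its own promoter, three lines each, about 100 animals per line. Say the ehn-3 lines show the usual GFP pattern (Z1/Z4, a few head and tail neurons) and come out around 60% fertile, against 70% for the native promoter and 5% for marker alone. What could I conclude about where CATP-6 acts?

Let's start with the size of the rescue. The native promoter adds 65 percentage points over marker alone and ehn-3 adds 55, so we recover roughly 85% of the effect.

Does the protein arrive in time? Z1 and Z4 are born in mid-embryogenesis and first divide roughly half a day later, during L1. Making and trafficking a membrane protein should take an hour or a few, so we have room. A few embryos already developing at the shift might escape the restrictive temperature, but the marker-only lines share that history and reach just 5%.

Next, we select Rollers by hypodermal expression, which doesn't guarantee the array reached Z1/Z4. A loss rate of a few percent per division over roughly eight divisions could leave each precursor without it 15–30% of the time. That could help explain why both constructs stop short of full fertility, but it cannot create rescue.

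Could the neurons be responsible? A few head and tail cells would have to supply nearly the whole effect at a distance. CATP-6 is a membrane transporter, and the defect involves GON-2 and GEM-1 function in the gonadal precursors, so local action is much more economical. A neuron-only construct would test the alternative, but it is an unlikely one.

We can reasonably conclude that CATP-6 supplied to Z1/Z4 is sufficient to restore most of the fertility in this background, supporting a cell-autonomous role in the somatic gonad precursors. That doesn't establish that endogenous CATP-6 is required only there, and we shouldn't interpret 60% versus 70% as evidence of a second site.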